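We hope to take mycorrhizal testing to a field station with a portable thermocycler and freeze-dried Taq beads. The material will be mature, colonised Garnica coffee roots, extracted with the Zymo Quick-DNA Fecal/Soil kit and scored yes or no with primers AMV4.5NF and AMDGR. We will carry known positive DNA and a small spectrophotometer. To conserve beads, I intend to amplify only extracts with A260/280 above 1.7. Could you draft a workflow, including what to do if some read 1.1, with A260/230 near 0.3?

Drop the absorbance cutoff and pack enough beads to test each low-ratio extract by amplification. With conventional Taq reactions, kit extracts from mature, colonised Garnica roots give the mycorrhizal band at about 1.1 and 0.3. That tolerance has yet to be shown for your beads, but if they share it, your cutoff would reject working samples.

Allow eight reactions per extract: undiluted, 1:10, 1:50 and 1:250, each with and without a spike of your positive DNA. Every run also needs a spike-only reaction that amplifies and a no-template reaction that does not.

When only spiked reactions work, with no suppression even undiluted, there is little or no target. Check the roots for colonisation and extract afresh. When the extract suppresses the spike and nothing amplifies unspiked, clean or replace it. Further dilution comes first only if 1:250 is still suppressive.

Whenever an unspiked reaction gives a product near 300 bp, bring one such product home for confirmatory sequencing, keep the extract and use that dilution at the station.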